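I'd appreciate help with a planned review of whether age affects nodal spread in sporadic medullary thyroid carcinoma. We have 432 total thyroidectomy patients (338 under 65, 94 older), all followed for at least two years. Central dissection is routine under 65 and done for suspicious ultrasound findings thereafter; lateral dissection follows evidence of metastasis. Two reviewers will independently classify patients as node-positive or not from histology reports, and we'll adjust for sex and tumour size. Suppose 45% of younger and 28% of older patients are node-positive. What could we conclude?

You could conclude that nodal metastasis was confirmed less often in older patients, but not that their tumours spread less.

Histology only finds disease in removed nodes. Younger patients all have central dissection, whereas older patients need a suspicious ultrasound, which often misses small central metastases. Those missed cases count as node-negative. About 16 among your 94 older patients would erase the entire gap, which is quite plausible. Adjustment and duplicate review cannot recover them, and occult disease can remain silent beyond two years.

Classify undissected patients as unstaged. Then compare outcomes assessed equally in both groups, such as preoperative ultrasound-detected, histologically confirmed metastasis, and check postoperative calcitonin for residual disease.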